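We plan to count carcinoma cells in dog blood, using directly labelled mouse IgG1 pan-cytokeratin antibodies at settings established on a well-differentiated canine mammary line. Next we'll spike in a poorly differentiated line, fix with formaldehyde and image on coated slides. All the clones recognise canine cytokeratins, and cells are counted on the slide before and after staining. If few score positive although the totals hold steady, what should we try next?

Most people would blame cells washing off, but steady totals would argue against general loss, though rare tumour cells could still be lost unnoticed.

I'd look at the settings, which were chosen on one target and will now judge another. Whenever a test is tuned to a strong responder, a weaker one can register as nothing. Embryonic neurons show this: stripes of guidance protein that repel one population leave another evenly scattered, until about fivefold more protein reveals its response.

Your second line may hold too little cytokeratin to clear the background, so you'd undercount it. In dogs that's a suspicion, but with dim human tumour cells, pooled direct conjugates can miss nine in ten. Covering more isoforms doesn't ensure brightness.

Try unlabelled primaries at 5 µg/mL for 30 minutes, wash, then add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes. Choose a dog-reactive CD45 antibody of another subclass, or leukocytes will light up too. Compare both stains on matched aliquots, including unspiked blood and a no-primary control. If dimness is the trouble, positives should rise only in the spiked, fully stained sample.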